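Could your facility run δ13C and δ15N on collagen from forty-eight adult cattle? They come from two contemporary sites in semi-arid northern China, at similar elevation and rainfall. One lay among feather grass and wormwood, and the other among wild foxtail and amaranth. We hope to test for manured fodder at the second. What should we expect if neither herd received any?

We can, but please don't assume that the nitrogen values would match. Your groups differ in composition, and when one component scores high for its own reasons, the group holding more of it appears to have more of whatever you are testing. Protein interaction software shows this nicely: programs that mostly predict proteins binding themselves look excellent at finding partners, simply because those guesses are so often right.

For you, that component may be C4 forage. Foxtail and amaranth belong to that group, so the second herd could be higher in both isotopes, just as manured millet would make it.

Wild C4 herbs in your region can average about 2.3‰ above C3 herbs in δ15N, with foxtail nearer 1‰ and amaranth nearer 5‰. If the second herd ate 40 percentage points more C4, expect roughly 0.9‰, or 0.4–2‰ depending on the mix. Other laboratories get mixed results, so send us both plant types, gathered together at unmanured spots. We will weight them by likely intake, scale the offset by the herds' C4 difference, and subtract it before you assess manuring.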